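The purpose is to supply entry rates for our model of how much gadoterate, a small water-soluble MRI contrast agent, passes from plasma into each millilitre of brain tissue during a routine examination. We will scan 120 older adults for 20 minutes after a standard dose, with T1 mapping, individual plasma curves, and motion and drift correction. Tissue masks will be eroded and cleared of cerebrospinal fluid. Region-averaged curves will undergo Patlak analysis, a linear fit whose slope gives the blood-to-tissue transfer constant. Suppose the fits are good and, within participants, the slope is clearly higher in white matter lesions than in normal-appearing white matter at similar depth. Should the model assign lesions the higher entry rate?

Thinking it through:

Your model needs transfer from plasma per millilitre of tissue, which is what the Patlak slope estimates. When leakage is this slow, the slope reflects permeability multiplied by vessel surface area, so it cannot tell leakier walls from more wall. That would matter for a claim about barrier damage, but either route delivers more gadoterate. Lower blood flow in lesions does not interfere either, since plasma flow of roughly 0.1 millilitres per millilitre per minute exceeds typical transfer constants a hundredfold or more.

Patlak analysis also assumes that little agent returns to the blood. Even with a transfer constant of 0.001 per minute and an extracellular fraction of 0.2, equilibration takes about 200 minutes, ten times your scan. Backflux would therefore trim the slopes by several percent at most, and the larger extracellular space in lesions would change only part of that small bias. Differences in plasma volume go into the intercept.

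Lesions also hold more water and have a longer T1, so equal concentrations can give unequal enhancement, but your T1 mapping accounts for that. Restricted water exchange across cell membranes could in principle hide some agent. However, interstitial concentrations of tens of micromolar add only around 0.1 per second to the relaxation rate, well below cellular water exchange rates, so leaked agent should be similarly visible in both tissues.

That leaves signal that rises for reasons other than local leakage. Scanner drift can rival these small slopes, but you correct for it and for motion, and both regions share one scan and one plasma curve. Gadoterate also reaches cerebrospinal fluid, which could contaminate lesions near the ventricles. Your eroded, cleared masks and comparison at similar depth address this, especially as diffusion carries the agent only about a millimetre in 20 minutes.

Yes, assign lesions the higher entry rate. Given the result you describe, I am confident that this is the right reading for a model of entry during a routine examination, so go ahead as planned.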